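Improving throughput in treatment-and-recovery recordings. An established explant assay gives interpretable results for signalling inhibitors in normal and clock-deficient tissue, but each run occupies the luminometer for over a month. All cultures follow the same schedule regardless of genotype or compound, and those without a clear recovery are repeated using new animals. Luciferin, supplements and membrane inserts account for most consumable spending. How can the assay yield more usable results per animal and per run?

The biggest gain is likely to come from replacing the single schedule with one suited to each genotype and compound. Use existing traces to find how long each combination takes to recover and how few cycles give the same answer. Normal tissue with a readily reversible inhibitor often needs only four or five days each for baseline, treatment and recovery. Clock-deficient tissue is more erratic and may need two weeks or more after washout. Set these windows in advance, with matching vehicle controls, and keep them equal wherever genotypes are compared directly.

Next, stop automatically repeating cultures that don't recover. Bmal1 null SCN usually needs a second washout to restart after days in the cAMP pathway inhibitors MDL-12,330A or H-89, even though wild types recover at once. For those combinations, schedule another transfer to fresh medium three to seven days after the first, controls included, and record for at least another week. Other mutants and tissues may not need this, so try it on a few stalled cultures before making it routine.

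For any that stay flat, check whether raw counts exceed background, and if necessary finish with 10 µM forskolin to look for an acute reporter response. A living culture that stays arrhythmic after fresh medium is a result, and replacing it biases the data towards recovery. Reserve new animals for technical losses such as drying or contamination, which fresh seals and sterile tools largely prevent. If one compound repeatedly kills tissue, try a lower dose or shorter exposure in normal explants first.

To get more from each animal, split its tissue between drug and vehicle. Peripheral organs give many pieces, and an SCN slice can be halved at the midline, though that needs a pilot in mutants. The animal remains the replicate, but pairing improves precision. Cultures that fully regain their baseline can take a second compound if the order is balanced.

Free up the luminometer by letting explants settle in an ordinary incubator, dropping poor ones after two or three days of baseline, and refilling channels as they become available. Slow recoverers can wait off the instrument if only their final state matters, but must stay on if recovery time is the measurement.

Trim consumables last, since animals and channel time are worth more. Luciferin at 0.1 mM is usually enough and can be omitted off the instrument, supplements keep well as frozen aliquots, and many peripheral explants do fine on cut pieces of membrane.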